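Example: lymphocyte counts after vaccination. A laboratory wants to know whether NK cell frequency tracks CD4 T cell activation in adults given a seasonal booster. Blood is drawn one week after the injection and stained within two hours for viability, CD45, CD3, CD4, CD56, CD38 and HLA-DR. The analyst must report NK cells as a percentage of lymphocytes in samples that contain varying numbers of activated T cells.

Data like these come from cells stained straight from the circulation, with no intervening culture. That determines the gate. During direct culture with activated CD4 T cells, NK cells can acquire CD3 and dim CD4 staining, and must then be identified by a prior label or positive NK markers. Fresh blood has undergone no such culture, so conventional exclusion is appropriate. Select live CD45+ singlet lymphocytes, count the CD3−CD56+ events, and divide by total lymphocytes. Leave CD3+CD56+ events out, because admitting them would add CD56-bearing T cells to the count.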